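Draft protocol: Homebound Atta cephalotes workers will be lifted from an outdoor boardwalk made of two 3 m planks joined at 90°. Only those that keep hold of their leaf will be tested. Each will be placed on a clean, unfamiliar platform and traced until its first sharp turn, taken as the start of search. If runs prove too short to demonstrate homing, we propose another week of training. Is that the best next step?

Comments: Lost motivation is the familiar explanation for short runs, but testing only leaf carriers largely answers it.

Consider instead the angle built into the training path. Where a learned course has successive bearings, leaving one may mean joining another, and further practice need not remove that turn. A worker changing from the first plank's direction to the second's would here be recorded as failing just when she displayed her memory.

Veromessor pergandei can make such a change without pheromone or known views. Whether Atta does needs checking before you retrain:

1. Measure both planks' homeward bearings, and trace each ant for at least five minutes.
2. Segment paths at turns over 60° sustained for 20 cm.
3. Keep short first runs, since a switch might come at only 40–80% of the plank's length.
4. Apply a Rayleigh test to the post-turn headings.
5. Read clustering on the second plank's bearing as support for retracing, and reserve "search" for segments that scatter in an adequate sample.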